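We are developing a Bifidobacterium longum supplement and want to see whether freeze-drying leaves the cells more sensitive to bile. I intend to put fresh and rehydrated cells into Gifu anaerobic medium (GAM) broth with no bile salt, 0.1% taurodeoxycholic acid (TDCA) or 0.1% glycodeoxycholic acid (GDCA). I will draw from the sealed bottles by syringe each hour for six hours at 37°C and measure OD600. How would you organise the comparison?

Each point on your curves will come from light scattered by a small withdrawn sample, which represents the bottle only while the contents mix and flow. GAM with 0.1% GDCA can progressively gel. Your syringe would then collect an unrepresentative portion, or nothing, and the error could pass for freeze-drying injury. Viable counts from that sample would be equally suspect.

Give both cell preparations 0.05% GDCA instead. TDCA can remain at 0.1%, where it is usable despite being another deoxycholate conjugate.

This advice rests on slim evidence from lactobacilli, so try it first with your organism. Incubate every condition for six hours, including cell-free bottles, and check hourly that the contents run when tilted and draw smoothly. Gelling without cells points to the medium, whereas gelling only with cells suggests acidification or bile salt hydrolysis. In either case, reduce the dose and check again.

Then express each blank-corrected OD600 as a percentage of that preparation's own bile-free control at the same hour. Compare fresh and dried cells on these percentages, and confirm any suspected killing by plating.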